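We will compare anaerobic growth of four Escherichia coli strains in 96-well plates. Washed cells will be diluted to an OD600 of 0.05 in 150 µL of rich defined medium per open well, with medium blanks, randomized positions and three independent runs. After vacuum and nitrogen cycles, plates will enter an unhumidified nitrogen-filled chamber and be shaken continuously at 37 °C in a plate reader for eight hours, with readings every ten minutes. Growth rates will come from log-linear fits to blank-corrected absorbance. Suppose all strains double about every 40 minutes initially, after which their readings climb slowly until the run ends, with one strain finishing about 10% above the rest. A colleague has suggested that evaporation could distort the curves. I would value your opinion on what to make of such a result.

Your colleague's concern depends on how much water is lost and when. Open wells shaken at 37 °C in dry nitrogen could lose very roughly 5 to 10 µL per hour, usually more at the edges. That is modest during the first hour or two, when the cells double every 40 minutes, but over eight hours it could remove a quarter to a half of the medium.

The optical effect is not a simple concentration factor, because a vertical beam crosses a shorter path as the cells become more concentrated, and the two largely cancel. Losses this large, however, also change the meniscus and scattering geometry and concentrate salts and fermentation acids, affecting both the readings and the cells. Medium blanks cannot reproduce those effects on a culture. Randomization protects against a consistent position bias, but a reproducible strain difference could still reflect tolerance of increasingly concentrated medium. A slow drift and a 10% gap are both small enough to arise under such conditions.

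Repeat the comparison with about 50 µL of mineral oil over each well, or a clear seal applied inside the chamber, and weigh the plates before and after to confirm that the loss is controlled.

For now, accept that the four strains have similar initial doubling times of about 40 minutes. Do not interpret the late climb as continued growth, or the 10% as higher yield, unless they persist with evaporation prevented.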